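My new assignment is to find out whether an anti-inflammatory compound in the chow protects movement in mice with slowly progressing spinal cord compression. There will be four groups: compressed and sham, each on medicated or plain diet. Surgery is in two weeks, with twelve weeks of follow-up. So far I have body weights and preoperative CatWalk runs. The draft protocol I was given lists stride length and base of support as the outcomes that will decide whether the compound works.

Those outcomes can't decide it alone. A sore mouse shortens its stride and widens its stance much as a weak one does. If the compound preserves movement but increases pain, I could report a motor benefit as harm. Above all, I need sensory data beside the gait data and a separate basis for the motor ranking.

1. At baseline and every two weeks, I'll pair gait with sensory testing in all four groups. After an hour's acclimatization, each paw gets ten touches with a 0.4 g von Frey filament, and I count withdrawals. Mice with more than two at baseline leave the pain analyses. I'll also average three tail flick latencies, since thermal differences can emerge weeks earlier.

2. At week twelve, I'll film swimming in 25–30°C water, where the paws carry little load. Speed is distance divided by time, using only continuous swims clear of the walls.

3. I'll keep the mice off the rotarod until the endpoint, because training might act as rehabilitation, although that is unproven. They get five days of low-speed training, 30 minutes daily. Then I'll average three trials accelerating from 3.5 to 35 rpm, capped at 500 seconds. If every sham hits the cap, I'll compare sham swim speeds for effects of diet alone.

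4. Weak mice may simply withdraw less. If I can get rig time, I'll stimulate the sural nerve under anesthesia at increasing currents and record lumbar dorsal horn field potentials. Amplitudes may differ even when thresholds match, so I'll compare both.

5. I'll rank motor capacity by swimming and rotarod against diet-matched shams, reporting pain and gait separately. Worse gait with better performance and greater sensitivity suggests guarding, while worse gait with poorer performance supports weakness. Gait changes before the expected motor onset also hint at pain. If sensitivity is similar and the tests agree, gait stands.

The guarding explanation rests on thin evidence from female mice, so I'll test it by repeating the walkway under a non-sedating analgesic.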